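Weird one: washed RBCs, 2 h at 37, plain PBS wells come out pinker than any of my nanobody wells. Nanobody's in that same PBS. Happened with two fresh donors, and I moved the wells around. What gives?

Most likely your nanobody is protecting the cells. Washed red cells in protein-free PBS can lyse a little, probably from contact with plastic and from pipetting, and even a little protein can reduce that. Two donors and shuffled wells make a donor or position effect unlikely.

The possibilities, in order, are:

1. The PBS wells lack protein. Put 0.1% BSA in the final wash and every well, controls included.
2. The buffers differ slightly. Leftover glycerol, sugar or salt in the stock, or a different bottle of PBS, can shift the background. Use the final dialysis buffer or concentrator flow-through as your vehicle control.
3. Hemoglobin is being lost from the nanobody supernatants, for example by precipitating with aggregates. This is much less likely, but if so, spin the stock hard before use.

One plate will separate these. Compare PBS, PBS with BSA, flow-through, and nanobody with and without BSA. If BSA alone removes the pink, it's the first, and if flow-through does, it's the second. For the third, add a little lysate to PBS and to nanobody without cells, incubate, spin and check that they read alike.

If the background stays above about 2% of full lysis, try fresh PBS, a polypropylene plate and gentler mixing. Keep a BSA-free nanobody series, since albumin can mask weak lysis. Set its zero with BSA in the same buffer, matched to each dose by molarity and, given the size difference, also by mass. Report plain PBS separately, because subtracting it would underestimate any lysis. Nothing here suggests your nanobody is hemolytic, but the matched control is what lets you say it isn't.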